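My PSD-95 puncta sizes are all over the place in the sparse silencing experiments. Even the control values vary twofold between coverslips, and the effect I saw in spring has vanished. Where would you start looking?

I'd start with staining and thresholding, since apparent PSD-95 size depends strongly on brightness. Check in this order:

1. Reanalyze spring and recent images together, blind, with one pipeline. If size tracks brightness, threshold each punctum at half its peak above background. Check saturation and pixel size too.
2. Stain sister coverslips together with fresh fixative, identical timing and one antibody lot. If the spread shrinks, processing was responsible.
3. Compare culture age, density and supplement lots, which affect maturation.
4. Confirm that the construct still silences, by patching or calcium imaging, or FM dye loading if it blocks release.
5. If you use tetanus toxin, stain for intact VAMP2. Terminals without visible reporter may be silenced too, shrinking the apparent effect.

Next time, normalize silenced cells to untransfected neighbors on each coverslip. With tetanus toxin, unless neighbors retain VAMP2, compare labeled synapses in toxin and reporter-only sister cultures instead. Count independent cultures as n. If controls tighten and silencing works but the effect stays absent, the spring result may have been a batch effect.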